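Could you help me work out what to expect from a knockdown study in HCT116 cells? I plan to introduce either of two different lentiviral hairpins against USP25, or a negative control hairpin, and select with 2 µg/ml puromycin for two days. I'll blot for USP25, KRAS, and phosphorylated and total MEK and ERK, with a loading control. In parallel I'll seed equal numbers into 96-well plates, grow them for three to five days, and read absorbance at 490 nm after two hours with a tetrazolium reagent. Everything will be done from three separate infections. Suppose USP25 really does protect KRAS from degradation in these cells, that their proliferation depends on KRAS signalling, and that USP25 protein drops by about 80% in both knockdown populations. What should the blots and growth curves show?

Each hairpin is processed into a small RNA that directs destruction of USP25 mRNA. USP25 is a deubiquitinase, so on your assumptions its loss leaves more KRAS ubiquitinated and degraded, reducing the input to RAF, MEK and ERK. The tetrazolium signal reflects the metabolic activity of living cells and serves as an approximate measure of their number.

Hairpins can also silence unintended transcripts or stress cells, which could slow growth regardless of USP25. However, sequence-specific effects differ between hairpins, and your two would have to lower KRAS, pathway activity and growth in the same way by coincidence. The control shares the infection, selection and general burden of hairpin expression. Off-target effects might make one hairpin somewhat stronger, but they are unlikely to alter the overall pattern.

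Both knockdown populations should therefore show USP25 at about 20% of control, a weaker KRAS band, and less phosphorylated MEK and ERK. Total MEK, total ERK and the loading control should be essentially unchanged, so the phosphorylated-to-total ratios will fall. Expect a partial loss of KRAS, which need not match the 80% drop in USP25.

The growth curves should start together and then separate, with absorbance at 490 nm rising more slowly for both knockdowns. The gap should be clearest at days three to five, while the controls remain subconfluent, and the direction should be the same in all three infections.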